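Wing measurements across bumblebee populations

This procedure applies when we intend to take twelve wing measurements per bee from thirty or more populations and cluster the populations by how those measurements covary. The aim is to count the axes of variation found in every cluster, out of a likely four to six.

The customary comparison of separate cluster PCAs understates sharing. Given moderate noise, about half of truly identical components score under .95 congruence despite maximal congruence rotation.

1. Take the number of axes from prior anatomical knowledge where possible. In simulations, this raises correct shared counts from about half to nearly nine in ten. Otherwise use a scree test on all-specific models, as for the cluster count, and try the runner-up too.

2. Standardize within populations and fit them together by common and cluster-specific simultaneous component analysis, so that common axes have identical loadings.

3. Keep the best of 25 random starts and one all-specific start, to reduce local minima.

4. Holding both counts steady, plot explained variance R(s) against the number of specific axes. Locate the elbow by maximizing [R(s)−R(s−1)]/[R(s+1)−R(s)], and view the curve from all-common to all-specific, because the ratio excludes endpoints.

5. Word conclusions modestly, because similar axes can pass as common. Record as shared the axes whose release adds little fit.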